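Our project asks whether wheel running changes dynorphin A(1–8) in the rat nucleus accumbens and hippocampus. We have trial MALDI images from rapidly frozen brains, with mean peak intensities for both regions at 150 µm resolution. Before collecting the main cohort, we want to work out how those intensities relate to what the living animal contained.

As a simple model, let a region start with an amount P of peptide, cleaved at rate k for time t. With detection sensitivity s, its signal is S = sP exp(−kt). Since k can vary between regions, cleavage changes the map's pattern as well as its brightness.

Freezing leaves the enzymes functional, so t includes dissection, cooling and probably thaw-mounting and preparation. Denaturing them instead makes k effectively zero from then on.

The brain must therefore be heated first. Place it whole and fresh in a conductive stabilizer's evacuated holder, and start the 95 °C structure-preserving cycle within one minute of decapitation. Hold that delay constant to equalize t, finish the cycle to reach the core, and then freeze and store at −80 °C. Intact signals often rise severalfold, while the mild deformation is acceptable at 150 µm.

A larger s would also raise S, so run a pilot with unheated controls and compute R = dynorphin A(2–8) intensity / dynorphin A(1–8) intensity per region. A shared sensitivity gain cancels in R, whereas preservation lowers the numerator and raises the denominator.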